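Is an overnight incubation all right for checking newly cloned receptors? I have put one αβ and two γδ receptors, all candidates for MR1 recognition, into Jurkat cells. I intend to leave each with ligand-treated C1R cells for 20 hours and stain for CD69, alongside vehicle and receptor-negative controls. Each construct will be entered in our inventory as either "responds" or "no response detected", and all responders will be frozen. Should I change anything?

Your 20-hour incubation is suitable. Overnight culture causes trouble when CD69 is used to compare the sensitivity of receptors. The marker accumulates towards a plateau, giving a weak receptor time to draw level with a strong one, which is why such comparisons are best read at about 4 hours.

Your inventory records only whether each receptor responds. A slow receptor that becomes positive by morning belongs in the same category as a fast one, so catching up cannot spoil your answer.

Go ahead with triplicate wells of 100,000 Jurkat cells and 50,000 C1R cells. The next day, stain for viability, CD3, CD20 and CD69, and gate on live CD20-negative cells to remove the C1R population. Score a construct as responding if ligand raises CD69 clearly above its vehicle control while the receptor-negative cells stay at background. A plate-bound anti-CD3 well will show whether any nonresponding line can signal at all. Then fill in the inventory and freeze the responders as planned.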